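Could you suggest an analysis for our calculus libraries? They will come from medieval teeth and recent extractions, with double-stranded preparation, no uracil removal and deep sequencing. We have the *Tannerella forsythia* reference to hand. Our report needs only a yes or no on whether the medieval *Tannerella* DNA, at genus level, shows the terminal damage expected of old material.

People often fear that library preparation will erase the damage, but you are omitting uracil removal, so it will be retained.

You will be comparing periods through a reference that can attract different species in each. That causes trouble when a trait distinguishing those species is read as historical change. Indeed, old calculus often contains *Candidatus* Tannerella abscondita, which maps to *T. forsythia* without prtH or forsylisin and so suggests a later gain of virulence.

It may be in your samples too, but it cannot change your answer. Both species are *Tannerella*, and both suffer the same chemical decay. Their inherited differences fall throughout reads, whereas damage concentrates at the ends. Go ahead and map to your reference with ordinary ancient-DNA settings, remove duplicates, and plot C-to-T mismatches against read position. A clear rise toward the 5′ ends in the medieval libraries gives you your yes.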